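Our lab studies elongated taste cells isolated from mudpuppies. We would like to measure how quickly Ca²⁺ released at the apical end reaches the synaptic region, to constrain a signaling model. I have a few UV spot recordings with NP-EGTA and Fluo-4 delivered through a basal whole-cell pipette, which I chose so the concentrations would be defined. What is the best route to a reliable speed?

A Ca²⁺ cage is also a Ca²⁺ buffer, so its delivery affects the speed you record. An open pipette replaces native buffers and keeps replenishing cage, probably draining the approaching signal. Your model could inherit a severalfold underestimate despite those defined concentrations.

Instead, incubate cells with NP-EGTA AM and Fluo-4 AM, wash, and flash the apex with no pipette attached. Take the slope of distance against half-rise time. The bias is uncertain in taste cells, so compare with your patched recordings at similar amplitudes, and model the intact value.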